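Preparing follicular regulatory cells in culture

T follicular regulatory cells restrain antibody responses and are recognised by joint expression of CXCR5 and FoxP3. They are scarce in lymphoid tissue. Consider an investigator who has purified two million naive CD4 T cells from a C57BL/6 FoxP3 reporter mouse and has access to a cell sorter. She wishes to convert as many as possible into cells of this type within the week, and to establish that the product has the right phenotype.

One stimulus, TGF-β, elicits both markers, provided it is there when activation begins. Each flat-bottom well of a 96-well plate is coated with anti-CD3 and anti-CD28 (2 µg/mL apiece) and receives 4×10⁴ cells in 200 µL complete RPMI. The sole supplements are TGF-β, anti-IFN-γ and anti-IL-4, titrated from 5 ng/mL, 10 µg/mL and 10 µg/mL respectively. After 3.5 undisturbed days, upwards of roughly 40% are typically double-positive.

Combining Treg and follicular helper recipes seems logical but lowers the yield. Endogenous IL-2 already maintains FoxP3 without shutting off CXCR5. Additional IL-2 produces ordinary Tregs, whereas anti-IL-2 or IL-6 plus IL-21 favours cells lacking FoxP3. Tregs purified from immunised mice differ in tolerating the latter cytokines.

Pilot gates are anchored with three controls: no TGF-β, added IL-2, and IL-6 plus IL-21. Surplus FoxP3 single-positives point to excess IL-2 or late TGF-β, and surplus CXCR5 single-positives to insufficient IL-2. The product should show intracellular FoxP3, high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf.

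These expectations derive from one laboratory and may not extend to human cells.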